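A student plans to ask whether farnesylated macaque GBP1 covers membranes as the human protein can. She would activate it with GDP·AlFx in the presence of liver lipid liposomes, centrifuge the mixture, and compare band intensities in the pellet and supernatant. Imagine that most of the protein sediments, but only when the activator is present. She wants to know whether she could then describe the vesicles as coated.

The usual approach equates pelleting with coating, but free polymers can pellet too.

**Why could that matter here?**

Activated farnesylated human GBP1 coats porcine brain polar lipid (BPL), yet mostly forms free, sedimenting polymers beside bovine Folch fraction I. Laboratories disagree on that preference, and it is not established for macaque protein or liver lipids, so she should examine her own combination.

**What should she run?**

She needs parallel reactions with liver lipid, BPL and no lipid. Each contains 10 µM protein in magnesium-containing buffer, with any liposomes extruded to 100 nm and supplied at 0.5 mg/ml. After 10–15 minutes at room temperature with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, she dilutes tenfold for negative-stain electron microscopy. Judging by human GBP1, coats form a roughly 30 nm rim, and polymers form roughly 60 nm discs or stacks.

**How should she act on the images?**

With no rims anywhere, she tries fresh lipids if the lipid-free sample contains polymers, and otherwise checks farnesylation and activation. With rims on liver vesicles, she reports coating. With rims only on BPL, she continues with BPL.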